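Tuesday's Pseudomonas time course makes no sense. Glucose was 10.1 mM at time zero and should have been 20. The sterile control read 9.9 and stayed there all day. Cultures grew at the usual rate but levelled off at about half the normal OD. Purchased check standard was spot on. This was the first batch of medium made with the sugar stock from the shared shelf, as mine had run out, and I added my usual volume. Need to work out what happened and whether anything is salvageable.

My best bet is that the shared stock is half the strength of mine. The sterile control started low and stayed flat, so the glucose was missing before the cells got involved. The check standard clears the assay calibration, and a normal growth rate with half the final OD is just what I'd expect from half the carbon.

There are three possibilities to check, in this order:

- The stock may be correctly labelled at a lower concentration, such as 10% instead of 20%, or 0.5 M instead of 1 M. I'll read the bottle first and adjust my volume if so.
- It may have been made up or labelled wrongly. I'll assay two independent dilutions alongside the check standard, and flag the bottle for other users if it disagrees with its label. Weighing monohydrate as anhydrous would only lose about 9%, so that alone isn't enough.
- If the stock matches my usual strength, I probably slipped on the addition or the final medium volume. I'll check my notes and assay a small fresh batch.

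Tuesday's run is salvageable as a 10 mM experiment. The exponential growth rate stands, provided I fit only the points before the slowdown, and I can calculate glucose disappearance rates and overall yield from the measured concentrations. I'll confirm that glucose was gone at the plateau and that OD gained per mM matches earlier runs. It can't serve as a 20 mM replicate for final density or depletion time, but it is useful evidence that my usual cultures are carbon limited.

For the repeat, I'll make my own 1 M stock, using 18.0 g anhydrous glucose or 19.8 g monohydrate made up to 100 mL, filter sterilise it and use 20 mL per litre. Any unused medium can be rescued with another 10 mL per litre. From now on, I'll assay each batch before inoculating.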